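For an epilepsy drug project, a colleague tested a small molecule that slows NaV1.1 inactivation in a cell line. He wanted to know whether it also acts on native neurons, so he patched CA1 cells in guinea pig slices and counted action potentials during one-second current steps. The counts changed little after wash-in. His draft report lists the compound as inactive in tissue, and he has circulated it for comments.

The conclusion is premature. A sodium channel activator can leave sustained firing unchanged while making synaptic input much likelier to trigger a spike, probably because that input undergoes dendritic amplification which somatic injection bypasses. Slowing inactivation can affect even single spikes.

He should record near −60 mV, with no more than 50 pA of holding current and no synaptic antagonists. For every cell, he should adjust Schaffer collateral stimulation to yield four to six spikes in ten trials at 1 Hz. The essential step is to repeat those trials in the compound without altering the intensity. He can then compare probability changes across cells with vehicle recordings of the same length, watching the fiber volley and field EPSP slope for shifts in input.

Pyramidal cells cannot be assumed to be negative controls. With Hm1a in young wild-type mice, both they and oriens interneurons are expected to spike more readily despite intact inhibition. That expectation is untested for this compound and species, so he should examine both populations before calling it inactive.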